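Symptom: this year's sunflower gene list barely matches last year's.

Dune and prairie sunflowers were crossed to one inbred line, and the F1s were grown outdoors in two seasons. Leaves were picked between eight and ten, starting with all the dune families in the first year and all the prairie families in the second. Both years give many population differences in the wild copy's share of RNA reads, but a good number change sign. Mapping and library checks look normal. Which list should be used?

**Likely cause:** Population is confounded with picking order in both years. The inbred allele is an imperfect internal control, because it may respond to sun, warmth or the clock differently from its partner. One morning's drift can create hundreds of false differences.

**Diagnosis:** Plot population against order. For linear drift, bias = slope × difference in mean picking time, so reversing the order reverses the bias. Trends within a population support this explanation, although flat trends cannot dismiss it.

**Remedy:** Label both lists confounded. An order covariate cannot reliably rescue groups that never overlap, and averaging the years assumes that both mornings drifted alike.

Replant dune and prairie families side by side in randomised blocks. Alternate between them at harvest, noting order, time, team and position. Then run a precision-weighted regression for each gene:

log2(wild/inbred) = population + block + team + cubic in order within team

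Use a simpler curve if plants are few. State how many genes follow order as well as population, and show how adjustment changes the population estimates. Clean mapping cannot settle this problem.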